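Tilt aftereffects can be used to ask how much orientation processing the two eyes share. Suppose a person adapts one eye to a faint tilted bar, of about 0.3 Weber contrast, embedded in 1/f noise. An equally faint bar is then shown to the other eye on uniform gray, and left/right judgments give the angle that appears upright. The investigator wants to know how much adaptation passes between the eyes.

This design changes the background as well as the eye. At this contrast, moving from noise to gray clearly weakens the aftereffect, although very little is lost near a contrast of 1.0. The weakening could be mistaken for poor transfer between eyes.

Test each eye both on noise with the adaptor's statistics and on gray, in counterbalanced blocks. For every combination, subtract its own unadapted subjective vertical from the adapted value, and compare within observers. Report both backgrounds, and estimate interocular transfer as the other-eye aftereffect divided by the same-eye aftereffect, both measured on noise.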